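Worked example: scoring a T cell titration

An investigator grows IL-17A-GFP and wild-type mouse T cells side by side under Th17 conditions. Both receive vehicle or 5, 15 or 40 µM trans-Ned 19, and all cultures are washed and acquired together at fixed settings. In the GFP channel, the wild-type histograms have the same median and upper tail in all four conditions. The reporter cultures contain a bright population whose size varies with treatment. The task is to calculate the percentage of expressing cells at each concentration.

The informative detail is that the wild-type histograms stay in place as the dose rises. These cells carry no GFP and were handled like the reporter cells, so they would reveal any light contributed by the drug.

Such light is a concern with trans-Ned 19, which can register in the GFP channel even when no UV laser is running. Where it does, treated negatives spill over the vehicle threshold, and each dose must be gated on non-reporter cells loaded with that concentration. Here neither the centre nor the tail moves anywhere in the range tested, so the ordinary analysis is correct.

Select live singlets, place one threshold at the 99.5th percentile of the vehicle-treated wild-type sample, and use it for every reporter culture. Divide the events above it by the total live singlets and multiply by 100. Differences between doses can be read as differences in reporter frequency, subject to the usual replication. This conclusion covers the present instrument, settings and concentrations, and should be checked again if they change.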